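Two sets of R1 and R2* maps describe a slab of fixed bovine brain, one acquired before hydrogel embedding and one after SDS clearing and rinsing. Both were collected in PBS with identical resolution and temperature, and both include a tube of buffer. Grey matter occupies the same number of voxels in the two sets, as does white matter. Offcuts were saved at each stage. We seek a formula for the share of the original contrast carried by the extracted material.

A hasty result would label the whole loss as lipid, although clearing can also remove iron. The ordinary before-and-after ratio is nevertheless the right calculation for this slab, as the following steps show.

First, model either rate in either tissue as R(before) = m + e + k. Here m is the buffer's rate, e is the contribution of material that will be extracted, and k is that of material that will be kept.

Second, subtract grey from white, writing Δ for that difference. The buffer term cancels, leaving C(before) = Δe + Δk.

Third, remove e and let the retained material occupy v times its initial volume, so that R(after) = m + k/v. This simple dilution model is unvalidated, but it shows where trouble can enter. When a cleared slab swells, v can approach three, and the retained contrast looks much smaller than it is. One would then restore its size in 47.5% 2,2′-thiodiethanol and image that state as well.

Fourth, obtain v from the data. Equal voxel counts at equal resolution give v = 1 for both tissues. Nothing has been diluted by expansion, so neither a shrinking step nor a volume correction is needed, and C(after) = Δk.

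Fifth, combine the two contrasts:

1 − C(after)/C(before) = Δe/(Δe + Δk).

This is the share we wanted. To evaluate it, verify that the buffer tube reads alike on both occasions, average each rate within matching interior regions of grey and white matter, and insert the differences. Treat R1 and R2* separately.

Finally, use the offcuts to establish what e contains. Test for iron loss, which bears most on R2*, and for lingering lipid, which is likeliest in white matter. If iron is preserved and extraction is complete, the calculated share can reasonably be ascribed mostly to lipids.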